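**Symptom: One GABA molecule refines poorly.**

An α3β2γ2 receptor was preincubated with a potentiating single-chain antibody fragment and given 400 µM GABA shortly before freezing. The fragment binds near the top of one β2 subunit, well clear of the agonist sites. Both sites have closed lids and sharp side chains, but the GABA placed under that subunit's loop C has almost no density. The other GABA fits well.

**Possible cause:** Arriving first, the potentiator may have remotely closed the lid of the subunit it touches, locking GABA out. Neither excess agonist nor a closed lid proves that a site is filled.

**Remedy:** View both pockets in an unsymmetrized map at a contour that shows the good GABA strongly, and omit the unsupported ligand. Then remake the sample, preincubating with GABA before adding the fragment. This mechanism is not firmly established, but restored density would support it. If the vacancy persists, consider competition, negative cooperativity or poor local resolution.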